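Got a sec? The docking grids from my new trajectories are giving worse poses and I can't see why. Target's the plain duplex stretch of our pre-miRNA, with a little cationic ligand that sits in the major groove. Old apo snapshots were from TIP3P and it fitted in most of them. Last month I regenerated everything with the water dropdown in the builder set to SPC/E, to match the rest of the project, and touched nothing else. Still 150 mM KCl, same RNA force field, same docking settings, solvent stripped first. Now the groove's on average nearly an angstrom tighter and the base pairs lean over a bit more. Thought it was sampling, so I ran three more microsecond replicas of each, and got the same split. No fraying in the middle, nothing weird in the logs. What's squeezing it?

Most likely the potassium, since builders often switch ion parameters along with the water. The K+ commonly paired with SPC/E binds more in the major groove and at phosphates, even at the same 150 mM. That probably screens backbone repulsion, raising base-pair inclination and narrowing the groove, though water can contribute too. Stripping the solvent leaves that geometry in your grids, and your replicas make sampling unlikely.

1. Compare the K+ and Cl- Lennard-Jones values in both topologies. If they're identical, suspect the water itself. Otherwise, run SPC/E with the old ions and TIP3P with the new, matching box size and ion numbers. Count K+ within about 3.5 Å of the RNA. If binding, inclination and groove width follow the ion set, ions are the main cause. Use these mismatched pairs only for diagnosis.
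2. Confirm that width explains the poses by docking into width-matched snapshots from both sets. If they perform alike, it does. If SPC/E still does worse, check grid centring and receptor charge assignment.

For the next docking round, I'd cluster on groove width and use 10 to 20 snapshots spanning both ensembles, including the open ones. If the project must stay in SPC/E, use its widest frames, or transfer a few good poses into SPC/E and run around 100 to 200 ns each, letting the groove adapt to the ligand.

Better docking doesn't prove the TIP3P setup is more realistic, because the ligand may select or induce a wider groove. Judge that against NMR or other structural data if available, and report the dependence on both water and ion parameters.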